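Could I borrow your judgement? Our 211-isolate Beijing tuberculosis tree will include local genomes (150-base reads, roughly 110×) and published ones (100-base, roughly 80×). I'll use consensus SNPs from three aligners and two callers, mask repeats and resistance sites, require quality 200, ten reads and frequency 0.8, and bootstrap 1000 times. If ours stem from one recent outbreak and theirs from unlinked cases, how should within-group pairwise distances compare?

A true substitution must survive culture, sequencing, mapping and filtering before it adds to a pairwise distance. Culture and the 0.8 frequency threshold leave minority variants behind, which may make close relatives look identical. Fixed differences pass through, however, and the same rule applies to both groups.

The main opportunity for unequal loss is the difference in sequencing. At 80× and 110×, nearly all ordinary sites comfortably exceed ten reads, and clean fixed variants should generally pass the quality threshold. Reads of 100 bases map less uniquely than reads of 150, but chiefly in repeats, which are masked. Requiring agreement among aligners and callers discards a few more true variants, perhaps slightly more from the published genomes. A rough expectation is a differential loss of a few percent, which would shrink the published distances. Erasing a tenfold contrast would require losing about 90% of their differences.

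A missed call can also turn into a false difference if it is filled with the reference base, since Beijing isolates share many substitutions relative to H37Rv. At these depths such sites should be few, and recording them as missing and comparing a shared callable core prevents the problem. Masking resistance sites removes only a handful of further differences. Bootstrapping then measures branch support without changing the SNP counts.

The local isolates should therefore have much smaller within-group distances. As rough guides, a recent outbreak would give zero to about a dozen SNPs per pair, while unlinked Beijing cases would differ by many tens to several hundred. The local genomes should form a tight cluster with short branches, possibly with weak internal bootstrap support because so few mutations separate them. The differences in read length and depth are far too small to create or reverse that pattern.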